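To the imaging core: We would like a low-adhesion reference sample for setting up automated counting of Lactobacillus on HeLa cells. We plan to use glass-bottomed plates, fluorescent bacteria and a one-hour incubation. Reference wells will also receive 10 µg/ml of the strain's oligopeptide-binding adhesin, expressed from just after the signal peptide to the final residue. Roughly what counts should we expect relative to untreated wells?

Your reference relies on a soluble copy of the adhesin engaging only one side of the contact, yet the construct keeps essentially everything. When a molecule can engage both sides, each site it covers may become a new point of attachment.

If yours binds the lactobacilli as well as the HeLa cells, your intended low wells could be the most crowded on the plate, and we would tune the counting on the wrong range. Full-length protein of this kind can bridge bacteria to cells and raise adhesion tenfold or more at your dose. We can't predict that for an untested strain, but losing the signal peptide is no assurance against it.

Before booking, measure binding of tagged protein to cells and intact bacteria separately by flow cytometry, with antibody-only controls. If both are positive, remove the N-terminal region and verify that the substrate-binding domain keeps HeLa binding while bacterial binding drops to background. Then bring a pilot plate with that fragment, the full-length protein and an irrelevant protein at 0.1–10 µg/ml. Expect a partial reduction from the fragment, perhaps by half, and adopt it as your reference once the pilot confirms a fall.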